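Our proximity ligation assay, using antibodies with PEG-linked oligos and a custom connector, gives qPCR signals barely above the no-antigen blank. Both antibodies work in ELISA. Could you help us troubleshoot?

My first suspect is the ligation junction, especially if the PEG sits close to it. Ligase needs to grip duplex on both sides of the nick, so aim for about 10 paired bases per side, with no gap, a 5′ phosphate on the donor, and the PEG outside that region and the amplicon. Much longer connector arms raise background by joining probes without antigen.

The quickest check is to compare your blank with a no-ligase control. If the blank comes up many cycles earlier, ligation works and background is probably hiding your signal. If both are late, ligate the unconjugated oligos and connector at about 100 nM each and run a denaturing gel. Poor conversion points to the junction, phosphate or ligase, so try fresh ATP buffer before redesigning. Also run dilutions of a synthetic full-length product to confirm that the qPCR works in your ligation mix.

For a high blank, the usual causes are excess probe and free oligo left from conjugation. Remove free oligo by size exclusion, titrate the probes from about 10 to 500 pM, and dilute the binding reaction at least tenfold into ligation mix. Try 25 to 400 nM connector and ligate for only 5 to 10 minutes, since background keeps accumulating.

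If the oligos ligate but the signal stays low, test the actual conjugates together in a sandwich ELISA. Labelling can damage binding, and two antibodies that work separately may compete for one epitope. Aim for one or two oligos per antibody, checked by SDS-PAGE, and change the pair if they compete. Run antigen in tenfold steps from about 0.1 pM to 100 nM too, because excess antigen separates the probes and can look like a blank.

If the window remains narrow, capture the antigen on antibody-coated beads and wash away unbound probes before ligating. A published oligo and connector set on your antibodies also makes a useful benchmark.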